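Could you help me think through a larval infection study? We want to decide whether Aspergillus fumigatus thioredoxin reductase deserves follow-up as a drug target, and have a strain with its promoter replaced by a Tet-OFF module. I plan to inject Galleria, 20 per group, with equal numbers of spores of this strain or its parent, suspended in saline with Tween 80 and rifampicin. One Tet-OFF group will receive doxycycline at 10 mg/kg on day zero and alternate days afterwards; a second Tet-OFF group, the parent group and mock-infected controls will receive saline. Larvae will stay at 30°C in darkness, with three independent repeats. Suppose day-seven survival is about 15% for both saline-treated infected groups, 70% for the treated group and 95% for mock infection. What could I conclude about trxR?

Let's start with what Tet-OFF relies on. It was developed in mammalian cells, where modest doxycycline doses reach the regulator while doing little else. Does that hold for a fungus inside a larva? Treating the larva as mostly water, 10 mg/kg gives us very roughly 10 µg/mL, a plausible concentration for repression. With the switch left on, our strain kills like its parent, so the promoter replacement hasn't itself crippled it.

Could doxycycline rescue larvae directly? We have no parent-plus-doxycycline group, and tetracyclines can affect mitochondria, bacteria and immunity. But those effects would have to lift survival from 15% to 70%. A. fumigatus tolerates these concentrations well, and 95% mock survival, with rifampicin in the inoculum, argues against bacterial deaths. Host effects that large are unlikely. Adding that group would confirm this cheaply.

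We can reasonably conclude that trxR is needed for full virulence in Galleria and deserves follow-up. The remaining deaths could reflect incomplete repression, so they don't show that the gene is dispensable. Because repression starts on day zero, we may simply be blocking initial growth. Next we would confirm knockdown and delay dosing to test established infection, then examine selectivity over the human enzyme.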